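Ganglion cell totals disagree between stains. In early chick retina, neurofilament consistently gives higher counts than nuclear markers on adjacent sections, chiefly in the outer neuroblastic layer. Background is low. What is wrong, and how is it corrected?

Most likely both stains are working, but the neurofilament count includes cells that are not ganglion cells. In chick, neurofilament-M and the RA4 antigen are also transiently expressed by amacrine, horizontal, bipolar and photoreceptor precursors. Some of your extra cells will be newborn ganglion cells, which turn on neurofilament before nuclear markers such as Brn3a. Shape and position cannot identify them, because amacrine and horizontal precursors also migrate towards the vitreous.

Some of the gap may also come from counting processes. These cells are long and bipolar, so a stained profile can belong to a cell whose nucleus is in another section. Count only profiles enclosing a DAPI-stained nucleus, and avoid oblique sections.

The quickest test is to stain one section for neurofilament, your nuclear marker and DAPI, then take confocal stacks at steps of 1 µm or less. Extra profiles without nuclei are processes. To identify extra cell bodies, co-stain for Prox1 (horizontal), AP2 alpha (mainly amacrine) or visinin (photoreceptor). If nuclear staining is weak even in the central ganglion cell layer, shorten fixation to 1 to 2 hours in 4% paraformaldehyde or try citrate retrieval at pH 6.

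If doubt remains, give EdU and collect at about 6, 12 and 24 hours to see which markers the labelled neurofilament-positive cells acquire.

For your totals through about E6, count Islet1-positive, Prox1-negative nuclei. At E6, or if a treatment accelerates development, also exclude cells with choline acetyltransferase or cross-check with Brn3a, since the first cholinergic amacrine cells pass that rule too. For series extending to E7 or later, when Islet1 spreads more widely, use Brn3a, although it misses some ganglion cells. Use one nuclear marker throughout and name it in the results, reporting cell bodies with only neurofilament separately as neuronal precursors of mixed type. Match stage and distance from the optic nerve head, because the centre develops well ahead of the periphery.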